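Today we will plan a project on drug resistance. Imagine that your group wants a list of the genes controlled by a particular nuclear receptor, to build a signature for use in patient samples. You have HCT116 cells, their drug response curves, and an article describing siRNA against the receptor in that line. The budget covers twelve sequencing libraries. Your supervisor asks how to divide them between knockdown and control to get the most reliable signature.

Before we divide anything, ask what you would get if these cells had no receptor. You would still get a gene list, because siRNAs repress unintended transcripts. Those effects are reproducible, so extra replicates would only make you more confident in the wrong signature.

Doesn't the article protect you? It may not. Relative qPCR calls the control one even when it is barely detectable, and antibodies can bind other proteins.

So your first job is to borrow other people's controls. Find several HCT116 RNA-seq studies that have nothing to do with this receptor, and take their untreated or vehicle columns, noting any doubts about treatment or identity. In each column, multiply the receptor's value by a million and divide by the protein-coding total. Repeat for TBP, our yardstick for modest expression. If such genes are poorly detected, a zero tells you little. Units differ in their handling of length, so think in powers of ten.

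Here is the rule to remember. When independent controls agree on less than about one part per million, assume the gene is probably off and look for another line. You have not refuted the article, since stocks vary, genes can be induced and rare messages can function. You do need convincing expression in your own cells before spending the budget.

Get that evidence by running intron-spanning qPCR on your stock and the candidates under assay conditions. Include positive, no-template and no-reverse-transcriptase controls. Calculate 2^−(Ct receptor − Ct TBP), treating mid-thirties Cts or a gap of five or more cycles as rough warnings. Blot with an antibody proven on positive and negative lysates.

Now allocate the libraries in an expressing line: four controls and four for each of two independent siRNAs. Verify protein loss, keep the shared changes, and test key ones by siRNA-resistant rescue. Without an expressing line, overexpression against empty vector reveals what the receptor can regulate, though not what it normally controls.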